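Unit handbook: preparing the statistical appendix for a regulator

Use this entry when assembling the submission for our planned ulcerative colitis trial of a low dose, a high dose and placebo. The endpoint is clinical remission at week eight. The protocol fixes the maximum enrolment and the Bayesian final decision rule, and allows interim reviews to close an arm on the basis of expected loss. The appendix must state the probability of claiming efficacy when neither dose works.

Closing arms by expected loss can increase false positives even when enrolment and the final rule stay the same. It does so in one simulated design with a control, two treatments and a binary endpoint, so our figure must come from our own adaptive procedure.

1. Verify that a single-stage version gives type I error under 5% and type II error under 20%. Otherwise revise the size or margin, because later tuning needs a sound baseline.
2. Run at least 5,000 trials with both doses equal to placebo, closing arms exactly as the protocol permits. Count any efficacy claim as an error, since either dose could produce one.
3. If the rate misses 5%, or any stricter regulatory limit, lengthen the first stage by one batch and rerun until it passes. This postpones closures without adding patients.
4. Simulate an effective dose, because the final schedule must also deliver its promised power.
5. Enter the passing first-stage size in the protocol, and submit the error rate from that schedule in place of the single-stage figure.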